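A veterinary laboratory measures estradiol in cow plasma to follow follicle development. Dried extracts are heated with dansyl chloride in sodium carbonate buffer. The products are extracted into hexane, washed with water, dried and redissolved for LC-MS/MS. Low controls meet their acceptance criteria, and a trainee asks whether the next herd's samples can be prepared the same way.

1. When does this reaction need a different base?

It needs one when buffer salts would otherwise enter the source. Quinuclidine in acetonitrile is then preferred, because DMAP, although useful with the aryl fluoride MPDNP-F, gives about a third less dansyl product.

2. Does that need arise here?

It does not. Extraction and washing leave the salts in the discarded water before anything is injected.

3. How should the trainee proceed?

The trainee should keep the carbonate procedure. Quinuclidine would only be expected to equal its yield.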